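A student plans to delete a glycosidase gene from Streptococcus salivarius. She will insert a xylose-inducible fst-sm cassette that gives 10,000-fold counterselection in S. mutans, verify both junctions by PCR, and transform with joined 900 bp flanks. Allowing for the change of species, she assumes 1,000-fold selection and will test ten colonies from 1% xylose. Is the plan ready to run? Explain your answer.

The plan treats a change of host as grounds for a modest discount. However, a conditional toxin works only while its uninduced activity is tolerable and its induced activity is inhibitory. That balance need not fade gradually with relatedness, and it can vanish in a close relative.

Junction PCR shows where her cassette is, but not whether it selects. If it doesn't, her ten colonies will almost certainly be parental, and she may wrongly blame the transformation. Its behaviour in S. salivarius is unknown, so the plan is not ready.

She has not even specified the repressor allele. XylR(A7S) and XylR(A7T) both match her S. mutans figure, yet in S. gordonii the first is practically inert and the second selects about a thousandfold. A difference in stringency is the suspected cause. She should sequence her cassette and insert both variants at the glycosidase locus. Dilutions of several clones, plated with and without xylose, will give the actual fold reduction. She should proceed when this is at least 1,000 with normal uninduced growth, and change the variant if it is near one, accepting that neither may work.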